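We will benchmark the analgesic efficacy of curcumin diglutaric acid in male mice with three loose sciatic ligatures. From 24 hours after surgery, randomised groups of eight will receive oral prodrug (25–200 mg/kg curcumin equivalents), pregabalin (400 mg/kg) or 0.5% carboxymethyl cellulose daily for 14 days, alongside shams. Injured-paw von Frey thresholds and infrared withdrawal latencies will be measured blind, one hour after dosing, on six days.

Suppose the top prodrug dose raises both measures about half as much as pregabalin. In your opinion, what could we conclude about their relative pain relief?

Both tests infer pain from a movement, so anything that slows or weakens paw withdrawal will resemble analgesia. The question is whether either treatment does this enough to distort a twofold comparison.

Pregabalin typically relieves neuropathic hypersensitivity in mice at roughly 10 to 30 mg/kg. The planned 400 mg/kg is more than ten times that, well into the range where sedation and ataxia are expected, and testing at one hour falls near peak exposure. Some tolerance may develop over 14 days, but it cannot be assumed to remove the impairment. Marked sedation is less likely with the curcumin prodrug, although it is untested here. Agreement between the two assays offers no reassurance, since both require the same motor response.

The result would show only that the prodrug raises withdrawal measures half as much as this pregabalin regimen. It would not establish half the pain relief. The benchmark is probably inflated by motor impairment, so the prodrug's relative analgesia could be considerably greater. Pregabalin values above sham levels would be a warning sign. A meaningful comparison needs pregabalin at about 10 to 30 mg/kg, with rotarod or locomotor testing of both drugs one hour after dosing.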